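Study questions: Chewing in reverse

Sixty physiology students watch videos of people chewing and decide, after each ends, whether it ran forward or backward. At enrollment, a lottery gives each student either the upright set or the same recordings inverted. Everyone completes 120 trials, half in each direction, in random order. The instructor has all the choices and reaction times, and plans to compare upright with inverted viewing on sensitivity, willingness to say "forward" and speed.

**1. Could the random trial order have manufactured a difference between orientations?**

It could not do so here. That concern arises when the same observer sees upright and inverted faces mixed from trial to trial. The observer may begin pairing the normal-looking orientation with "forward" and the odd one with "backward", and may lose time adjusting to each flip. Those explanations are tentative, but they are reason to use separate, counterbalanced blocks when people see both orientations. In this class, the lottery fixed each student's orientation for the entire session. Only direction varied, and it has to be unpredictable for the task to work.

**2. How should the instructor carry out the comparison?**

She should use an ordinary analysis of independent groups. First, she finds each student's hit rate H, the fraction of the 60 forward clips labeled "forward", and false-alarm rate F, the fraction of the 60 backward clips given that label. If any rates equal 0 or 1, she can add 0.5 to every count and divide by 61 throughout. Second, she converts the rates with the inverse cumulative normal, z. Third, she calculates sensitivity as d′ = z(H) − z(F) and criterion as c = −[z(H) + z(F)]/2. Fourth, she averages each student's log reaction times. Finally, she compares the groups on all three measures with Welch's t tests and confidence intervals, and tests each group's criterion against zero.

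**3. If the upright group has a lower criterion and answers faster, what may she conclude?**

She may conclude that orientation affected answer preference and speed in this task. Assignment was random, the recordings were matched, and nobody switched orientation, so no additional control session is needed. The tests against zero tell her which group is biased: a reliably negative c means a leaning toward "forward", while a value near zero indicates little preference.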